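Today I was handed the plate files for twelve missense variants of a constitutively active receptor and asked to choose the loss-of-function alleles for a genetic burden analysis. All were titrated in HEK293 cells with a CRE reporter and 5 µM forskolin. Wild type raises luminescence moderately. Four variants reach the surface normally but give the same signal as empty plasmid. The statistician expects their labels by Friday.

I should withhold those four labels until I have retested them, beside wild type, at zero, submaximal and high forskolin. I will run a forskolin curve first, expecting to use roughly 0, 5 and 50 µM.

My concern is that luminescence records stimulation minus inhibition. A variant could retain Gs activity and engage enough Gi to offset it at every DNA dose. Pooling that allele with true nulls would muddy the association, and normal trafficking cannot tell me which kind I have.

I will calculate variant divided by vector within each line and treatment, with equal total DNA. A null should hover around one everywhere. A balanced variant may exceed one without forskolin and drop below it at the top concentration.

Next I want each side alone. Pertussis toxin at submaximal forskolin should uncover Gs by uncoupling Gi/o, although it spares Gz. Gαs/olf knockouts, run against parental cells, should uncover Gi if their forskolin response remains adequate. Both need reference receptors, and any coupling needs BRET confirmation.

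Even consistently flat variants earn only a label about constitutive Gs and Gi signaling.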